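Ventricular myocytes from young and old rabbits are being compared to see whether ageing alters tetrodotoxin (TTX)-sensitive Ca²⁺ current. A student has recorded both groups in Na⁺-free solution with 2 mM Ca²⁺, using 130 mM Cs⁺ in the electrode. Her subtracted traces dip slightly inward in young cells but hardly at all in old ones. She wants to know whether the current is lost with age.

**Why does a flat trace leave her question unanswered?**

It shows only that the net current is near zero. Na⁺ channels let Cs⁺ out while admitting Ca²⁺, and TTX stops both movements. Old cells could therefore retain a Ca²⁺ current that is offset by Cs⁺ loss.

**What should she change?**

Above all, she should switch both age groups to an electrode solution whose main cation cannot cross the channel. A suitable recipe is 150 mM N-methyl-D-glucamine, 5 mM EGTA and 4 mM Mg-ATP, titrated with HCl to pH 7.3. Cs⁺, K⁺ and Na⁺ must be excluded on both sides of the membrane. She then holds at −100 mV, pulses from −90 to −25 mV, and plots (control current − current in TTX)/capacitance, using 10 µM TTX or more.

**How would she know that current had been hidden?**

Old cells would now show an inward difference that disappears when they are held at −50 mV. She must test this directly, because support for masking is sparse and comes from mice, and rabbits may differ.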